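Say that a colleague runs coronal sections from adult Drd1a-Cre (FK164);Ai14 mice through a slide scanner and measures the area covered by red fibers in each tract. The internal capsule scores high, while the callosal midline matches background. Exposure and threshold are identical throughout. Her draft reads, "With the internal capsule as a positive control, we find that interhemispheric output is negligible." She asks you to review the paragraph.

The measurement supports only "no labeled callosal axons were detected with this reporter." Her positive control shows that the scanner detects labeled fibers in the internal capsule, and it sets no detection limit for another pathway. In these mice, Cre-dependent viral GFP reveals callosal axons even though Ai14 leaves that tract empty.

To judge interhemispheric output, she should inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into a single hemisphere, using several cortical areas across animals and including large, strongly expressing motor injections. A Cre-negative littermate should get the same injection. After three to four weeks, she should collect serial sections and map each injection's spread.

Her midline measurement box also needs to be widened into a search of the opposite cortex, beginning at the mirror position and resolving single fibers. Branches can be present there when no crossing is identifiable.

Before accepting them, she must find the green cell bodies tdTomato-positive and the littermate free of GFP, or else repeat at a reduced dose. She should then replace "negligible" with a description of the verified axons or, if there are none, with "not detected" and the sites and injection sizes.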